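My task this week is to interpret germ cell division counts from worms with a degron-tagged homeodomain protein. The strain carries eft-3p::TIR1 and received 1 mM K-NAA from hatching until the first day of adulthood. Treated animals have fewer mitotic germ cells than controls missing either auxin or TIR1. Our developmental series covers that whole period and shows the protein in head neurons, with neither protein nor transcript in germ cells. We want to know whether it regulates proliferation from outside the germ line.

Counts like these arise when auxin lets TIR1 mark a tagged protein for destruction in whichever cells contain both. To interpret them, I need to know where those two overlap.

Although eft-3p::TIR1 with the unc-54 3′ UTR was built for the soma, prolonged treatment can strip a target from germ cells too, probably through weak TIR1 expression there. The evidence is narrow and other labs' experience is mixed, so anyone whose protein occurs in germ cells should check its level there under their own conditions. They would also need to compare sun-1p depletion with depletion in single somatic tissues.

Does any of that apply to me? Our series spans the entire exposure, and germ cells have no target at any point. Even if they make some TIR1, it has none of this protein to destroy. The drop in divisions therefore cannot come from losing it inside them.

I will compare mitotic counts with both controls in the standard way and report non-autonomous regulation, with the expressing neurons as the likely source.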